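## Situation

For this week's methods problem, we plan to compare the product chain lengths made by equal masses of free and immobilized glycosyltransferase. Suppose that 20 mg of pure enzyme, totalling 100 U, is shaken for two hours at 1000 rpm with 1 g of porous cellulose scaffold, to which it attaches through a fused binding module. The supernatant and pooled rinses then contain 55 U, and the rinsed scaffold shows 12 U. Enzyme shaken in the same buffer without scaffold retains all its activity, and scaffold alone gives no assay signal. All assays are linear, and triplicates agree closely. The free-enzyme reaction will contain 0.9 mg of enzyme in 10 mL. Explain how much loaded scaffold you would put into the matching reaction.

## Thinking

Let's start from what we need to write down, which is milligrams of enzyme per gram of scaffold. Nobody has measured that directly. The stock has 5 U/mg, so the tempting calculation says that 45 missing units mean 9 mg bound, and we should use 100 mg of scaffold. Using the 12 U on the scaffold instead gives 2.4 mg bound and 375 mg of scaffold, but that assumes bound enzyme is fully active, which pores and orientation could easily prevent.

Is the subtraction any safer? It needs the 55 U in the liquid to represent all the protein there, so unbound enzyme must still have 5 U/mg. Linear assays, close triplicates and the blank dispose of reading errors, but don't test that. The shaken control seems to, until we notice that it lacks the solid. A gram of cellulose at 1000 rpm adds collisions, rubbing and surfaces on which protein might unfold and then leave. Inactive enzyme in the supernatant would be counted as bound.

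So we could have 9 mg bound, working at about 27% of its free activity. Or we could have 2.4 mg bound and fully active, with 6.6 mg inactive in the liquid. Both give exactly our observations. Reduced activity on a porous support is common, so the first may well be nearer the truth, but the uncertainty is almost fourfold. And it matters here, because the ratio of enzyme to acceptor and the extent of conversion can shift chain lengths, mimicking an effect of immobilization.

Happily, the enzyme is pure, so protein measurement settles it. I'd assay total protein in the supernatant and rinses, including any suspended aggregates, against the starting enzyme in the same buffer. Subtract that from 20 mg to get the loading per gram, then divide 0.9 mg by the loading. I'm confident in that basis, and would weigh out 100 mg, meaning a tenth of the batch, only if about 11 mg of protein turns up unbound.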